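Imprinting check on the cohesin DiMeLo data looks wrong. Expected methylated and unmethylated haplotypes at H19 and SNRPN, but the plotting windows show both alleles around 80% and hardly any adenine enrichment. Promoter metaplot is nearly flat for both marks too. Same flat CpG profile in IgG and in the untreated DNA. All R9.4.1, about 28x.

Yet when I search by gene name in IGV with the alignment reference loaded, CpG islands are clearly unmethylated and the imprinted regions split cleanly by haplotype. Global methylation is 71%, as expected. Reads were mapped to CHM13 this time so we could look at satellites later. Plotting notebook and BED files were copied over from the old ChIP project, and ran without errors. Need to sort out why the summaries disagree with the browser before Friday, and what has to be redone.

Your old BED files are almost certainly in hg38 or hg19 coordinates, while the reads are on CHM13. The chromosome names match, so the notebook runs but samples the wrong places, giving background methylation even in controls. IGV finds genes using the correct annotation.

To confirm, paste your H19 BED interval into IGV and compare it with the gene search result.

Take promoters from a CHM13 annotation matching your reference version, and lift over the imprinting control regions and ChIP peaks, checking for dropped intervals. Update any hardcoded windows, FASTA paths and blacklists too, then rerun region extraction and plotting, clearing cached results.

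Sequencing, modification calls, alignment and phasing can all stay, so Friday is realistic. Judge adenine enrichment at lifted CTCF sites against IgG, a better cohesin test than promoters.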